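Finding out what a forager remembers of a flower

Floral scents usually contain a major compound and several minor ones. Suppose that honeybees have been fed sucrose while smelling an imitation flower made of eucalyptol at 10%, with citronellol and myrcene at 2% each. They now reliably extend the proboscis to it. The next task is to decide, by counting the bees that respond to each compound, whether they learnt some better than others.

Include a test of every compound at 0.2%, ten times more dilute than the weakest training ingredient. Extension is all or nothing, and at 2% or 10% a slight memory may be enough to release it. At the lower concentration, well learnt compounds tend to keep their response while the others fall away.

Interpret a fall as weaker learning only if fresh bees can learn and discriminate that compound at 0.2%. Few blends have been examined this way, so run a trial dilution series with your own solvent and apparatus before fixing the level.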